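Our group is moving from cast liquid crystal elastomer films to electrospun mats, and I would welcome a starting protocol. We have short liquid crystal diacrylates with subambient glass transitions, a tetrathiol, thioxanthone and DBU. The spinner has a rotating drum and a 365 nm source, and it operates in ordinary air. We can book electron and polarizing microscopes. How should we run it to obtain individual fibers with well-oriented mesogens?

Build everything around gelling the fibers quickly, and above all start with a warm collector. Set the drum surface near 50 °C by infrared heating, after checking that your uncured material clears above that. Keeping it cool to preserve the fibers is tempting, but they stay liquid until crosslinked, and whatever is undercured will merge, lose orientation or dissolve later. The faster cure on a warm surface apparently more than pays for the faster flow.

Make the solution spinnable by branching, since lengthening linear chains dilutes the acrylate ends. Keep R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) under 0.5, and begin around 0.3 g/mL in chloroform. Add 8–16% thioxanthone and 12–20% DBU by oligomer mass. Illuminate at 0.4 W/cm², with the drum surface moving at about 8 m/s.

Treat the temperature as a starting guess, because its support is sparse and the mechanism is inferred. Run the same solution with heating on and off, wash the mats in dichloromethane, and use both microscopes, as good shape does not guarantee alignment. Should either disappoint, investigate cure speed first.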